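Antibody staining is meant to show where the copper pump ATP7A sits in a patient's cells. I read that it works mainly when the molecules crowd into the Golgi compartment. Scattered ones are too faint, so a full complement can be reported as lost. More generally, something present goes unrecorded if the method sees only one of its forms.

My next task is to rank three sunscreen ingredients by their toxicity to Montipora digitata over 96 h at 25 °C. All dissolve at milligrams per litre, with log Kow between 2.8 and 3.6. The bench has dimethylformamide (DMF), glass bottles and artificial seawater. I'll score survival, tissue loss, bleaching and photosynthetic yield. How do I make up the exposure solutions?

With a solvent, I'd be trusting those scores to vouch for it. They are my stain, and outright damage is the form they see. Stress expressed as behaviour would be the scattered protein, and I'd record it as absent.

That is what happens with DMF. This coral can eject its mesenterial filaments, or digestive threads, at less than the standard 100 µL/L allowance, while all four scores look clean at fifteen times the allowance. Whether this would shift my ranking is untested, and no safe dose is established.

These compounds are soluble enough to do without it. I'll saturate seawater with each, stirring in glass for at least 48 h at 25 °C. After an hour's settling, I'll collect the central 80% and dilute it. I'll renew at 48 h, analyse fresh and aged water, and rank by measured concentrations.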